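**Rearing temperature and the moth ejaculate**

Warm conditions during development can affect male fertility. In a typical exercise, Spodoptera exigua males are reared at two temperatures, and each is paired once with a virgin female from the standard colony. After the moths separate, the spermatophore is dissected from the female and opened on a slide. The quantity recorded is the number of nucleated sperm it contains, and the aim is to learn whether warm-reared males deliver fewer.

Allow each mating to finish naturally, and dissect the female immediately. Contact with her secretions matters when proteins, or their cleavage, must be attributed to one sex. In that work, the pair can be parted at five minutes and the male left to complete his spermatophore externally. This exercise counts sperm, and a previously unmated female contributes none, so the usual collection is appropriate.

Timing is the main concern, because sperm leave the spermatophore for storage. Watch the pairs and keep the interval before dissection short and equal in both groups. Remove the spermatophore unbroken, open it in a known volume of saline, and disperse the contents thoroughly, including any sperm bundles. Apply a DNA stain and count the elongated sperm nuclei in several measured aliquots, without knowing the treatment.

Multiply the mean count by the total volume divided by the aliquot volume. Compare temperatures with each male as one replicate, and report separately any matings that yield no spermatophore.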